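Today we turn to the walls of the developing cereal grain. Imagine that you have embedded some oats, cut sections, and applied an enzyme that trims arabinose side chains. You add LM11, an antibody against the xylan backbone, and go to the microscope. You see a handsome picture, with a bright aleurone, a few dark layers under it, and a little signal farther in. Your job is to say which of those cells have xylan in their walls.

That picture forms wherever an antibody finds an exposed stretch of backbone. Side groups and surrounding polymers can get in its way, and neighboring tissues have different obstacles. You removed one of them, arabinose. But give those three or four dark layers sodium hydroxide and they label strongly. The xylan was there all along, probably hidden by acetyl groups. So use alkali before you call any region empty.

Here is how. First, swell the walls in two molar urea for thirty minutes, and wash well with PBS.

Next comes the step that counts. Try 0.1 molar sodium hydroxide at room temperature for thirty to sixty minutes. That is only a starting point, so vary both strength and time. You want the mildest condition beyond which labeling stops improving, with the section whole and still on the slide. Meanwhile, put adjacent sections in arabinofuranosidase or plain buffer. Lichenase makes a useful extra comparison, because mixed-linkage glucan can obstruct binding too.

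Wash until neutral, say three times for five minutes in PBS. Block for half an hour with one percent BSA in PBS. Add LM11 in that same solution for at least an hour at room temperature, then overnight at four degrees. Wash, add your secondary, wash again and image.

Keep the settings identical and look at each region separately. Draw your map from the alkali sections. Is the new signal really xylan? Xylanase should destroy it, and so should mixing the antibody with wheat arabinoxylan beforehand. If maternal tissues stay faint, or chemistry finds plenty of xylan where you see little, suspect that some is still hidden. Repeat all this at each stage.

Finally, know the limits. This rests on qualitative oat images, so run the comparison yourself in other cereals. Brightness is not content. Alkali also loosens walls and breaks ferulate esters, so you have not proved acetylation. And leave it out when your epitope needs an ester, as with methylesterified pectin or feruloylated xylan.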